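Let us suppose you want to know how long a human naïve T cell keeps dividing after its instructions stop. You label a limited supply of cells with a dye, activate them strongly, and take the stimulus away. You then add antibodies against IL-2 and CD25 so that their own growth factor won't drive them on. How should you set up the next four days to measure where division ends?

Notice that your answer depends on the last harvests, when blockade will have cost you the most cells. So, after 42 hours of activation, supply 31.6 U/mL IL-2 together with the blockers, MQ1-17H12 and basiliximab. More cells survive, yet division is not detectably extended, most clearly in CD4+ cells. Keep blockers-only wells for comparison. Weight each generation i by its live count divided by 2^i, and confirm that the average generation matches between conditions. If blockade alone leaves a clear plateau, the addition is optional. When cells are short, put it in.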